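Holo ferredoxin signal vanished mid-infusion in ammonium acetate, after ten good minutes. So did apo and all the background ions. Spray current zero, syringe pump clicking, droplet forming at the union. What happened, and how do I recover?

You almost certainly have a blockage downstream of the union, most likely at the emitter tip. Losing every ion and the current means the spray stopped, while the clicking and droplet mean the pump is stalling and pressure is forcing liquid out of the fitting. Aggregated protein or a particle is the usual cause.

Stop the pump, switch off the high voltage and loosen the union carefully, wearing eye protection. Don't tighten it and push harder, as you could crack the syringe. Save the remaining sample on ice, anaerobically if needed.

Remove the emitter and pump clean buffer through the line. If it flows freely, fit a new emitter, which is usually quicker than rescuing the old one. If it doesn't, work back one connection at a time, and backflush or replace the blocked piece. Flush with water before any organic solvent, which can precipitate protein. Recut any crushed tubing, remake and dry the union, and confirm a stable spray with buffer alone.

Spin the sample at about 15,000 g for ten minutes and load only the supernatant. Cloudiness or fading colour suggests the ferredoxin is degrading, in which case exchange a fresh aliquot. If it clogs again, halve the concentration or use a wider tip. Your first ten minutes of data should be usable if the holo to apo ratio was steady.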